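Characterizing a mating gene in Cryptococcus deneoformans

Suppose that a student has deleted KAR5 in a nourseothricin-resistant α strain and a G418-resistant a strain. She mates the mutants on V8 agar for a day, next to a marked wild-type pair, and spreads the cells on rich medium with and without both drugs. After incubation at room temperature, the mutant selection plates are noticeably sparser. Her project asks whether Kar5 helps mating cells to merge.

These plates measure fusion multiplied by outgrowth. Although a dikaryon contains both resistance genes, this species often fuses its nuclei early, and products unable to do so appear to grow out poorly. Expect a three- to fourfold drop without KAR5, even from one parent, while cells merge normally.

The student should proceed as follows.

1. Run crosses with zero, one and two mutant parents together, adding mutant platings with three to four times more cells.
2. Calculate selected over total colonies, corrected for dilution. The mutant-to-wild-type ratio is R.
3. Most importantly, observe fusion directly. With one parent fluorescent, score about 100 pairs linked by conjugation tubes at 24 hours. The fraction sharing signal, relative to wild type, is F.
4. Compare them. Low F, as expected when both parents lack PRM1, means defective fusion. Low R alone suggests later loss, and R/F approximates outgrowth if pairing is unchanged.

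The expected drop rests on few strain backgrounds. She should confirm early karyogamy in hers by finding two parental nuclear labels within one nucleus, and follow individual products to test their growth.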